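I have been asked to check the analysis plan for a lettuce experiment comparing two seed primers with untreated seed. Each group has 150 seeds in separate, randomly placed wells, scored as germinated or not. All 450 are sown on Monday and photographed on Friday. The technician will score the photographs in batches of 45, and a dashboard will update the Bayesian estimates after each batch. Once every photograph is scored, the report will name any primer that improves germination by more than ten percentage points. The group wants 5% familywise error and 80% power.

Three arms with batchwise Bayesian updates make me wonder whether the first look needs delaying. That matters when an expected-loss rule uses early results to drop arms. An arm can stop receiving subjects while its estimate is misleading and still count in the final decision, which is probably why false positives can rise even at a fixed total.

Here, though, all 450 seeds are sown before any outcome exists, and all are scored before the decision. The dashboard cannot change any group's size or freeze its estimate. This is a single-stage experiment, and the ordinary check is the right one.

First, I will get the usual germination rate from the group, along with the improvement they hope to detect.

Second, I will code the final rule. Each group gets a Beta(1 + germinated, 1 + ungerminated) posterior. The possible conclusions are that neither primer, only the first, only the second or both beat untreated seed by more than 0.10. I will draw repeatedly from the three posteriors, count how often each conclusion holds and select the most probable.

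Third, I will simulate 5,000 experiments with 150 seeds per group, all at the usual rate. The fraction naming any primer is the familywise error. Near 5%, its standard error will be about 0.3 percentage points, so a borderline answer calls for more runs.

Fourth, I will repeat the simulation with the hoped-for improvement and count how often the rule reaches the right conclusion. That gives the power.

Finally, if either target is missed, I will discuss a different size or margin with the group before they sow, and confirm the revision with fresh random numbers. If both are met, I will approve the plan as written. The technician can watch the dashboard from the first batch onward.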